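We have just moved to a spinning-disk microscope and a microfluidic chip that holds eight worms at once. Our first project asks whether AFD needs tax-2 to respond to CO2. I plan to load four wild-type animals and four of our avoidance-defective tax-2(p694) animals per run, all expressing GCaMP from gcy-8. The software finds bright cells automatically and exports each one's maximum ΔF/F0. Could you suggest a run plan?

A quick run could wrongly declare TAX-2 dispensable. Maximum ΔF/F0 mostly captures the CO2-removal spike, and the promoter allele p694 enlarges a late rise that vanishes in the null, tax-2(ot25). Give that null its own lanes, with the same GCaMP. Since both mutants still respond in part, export separate values for the opening dip, late rise and removal spike, judging requirement from ot25. Your software may overlook null cells because their gcy-8 promoter is less active. Outline them by hand and increase exposure, including for wild types sharing their chip.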